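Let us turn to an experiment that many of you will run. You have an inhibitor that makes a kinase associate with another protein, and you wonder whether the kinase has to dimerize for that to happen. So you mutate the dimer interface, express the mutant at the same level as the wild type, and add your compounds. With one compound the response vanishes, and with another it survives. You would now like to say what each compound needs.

Before you say anything, ask whether the first compound was ever properly bound. You made your mutation outside the pocket, but the two sites can be coupled. In BRAF, expect R509H to weaken type I inhibitor binding severalfold and to leave type II binding about the same. Equal bands on a blot tell you nothing about that.

So step one, the step that matters most, is to measure binding of every compound to both purified kinase domains. You can label the protein with a europium anti-tag antibody and follow displacement of a fluorescent ATP-site tracer by time-resolved FRET. Get the tracer Kd separately for each protein, because that can change too. Then Ki = IC50 / (1 + [tracer]/tracer Kd). Keep the protein dilute, since IC50 values near its concentration hide differences.

Step two is to measure drug-induced dimerization of both proteins in cells, say by kinase-domain BRET, across your readout doses. Some drugs will dimerize your mutant anyway.

Step three is to divide mutant by wild type for Ki, dimerization EC50 and readout EC50. Look at the raw amplitudes as well. Where binding is weaker, go higher in dose, because your missing response may be sitting off the right edge of the graph.

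Step four is interpretation. Weaker binding confounds a lost response, and surviving dimers make a retained response inconclusive. Only with binding intact and dimers gone does loss support dependence, or retention support independence. What if the cellular shift far exceeds the binding shift? That is suggestive until you show comparable occupancy in cells. And please do not borrow a correction factor from BRAF, where the evidence covers few compounds on an engineered domain.

Step five is to cross-check. Does a dimer-enhancing mutation, like BRAF E586K, raise the readout without drug? Do dimerization and readout potencies track across compounds? Either supports a contribution without proving necessity. If no mutant passes both controls, report what you saw and call the requirement unresolved.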